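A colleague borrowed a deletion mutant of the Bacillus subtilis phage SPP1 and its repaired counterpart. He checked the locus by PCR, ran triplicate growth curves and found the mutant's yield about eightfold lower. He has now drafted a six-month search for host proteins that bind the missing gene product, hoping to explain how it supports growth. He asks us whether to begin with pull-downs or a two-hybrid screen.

Either search assumes that the deletion caused the low yield, which PCR and triplicates cannot establish. Borrowed pairs can be right at the locus and differ at many other sites, so he could spend six months on the wrong protein.

He should begin by sequencing both assayed lysates completely and comparing their variants against a common reference. If the deletion alone separates them, he can proceed with either screen. If other differences appear, the gene remains a candidate, but he should rederive both phages from one clone, resequence them and confirm the defect first.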